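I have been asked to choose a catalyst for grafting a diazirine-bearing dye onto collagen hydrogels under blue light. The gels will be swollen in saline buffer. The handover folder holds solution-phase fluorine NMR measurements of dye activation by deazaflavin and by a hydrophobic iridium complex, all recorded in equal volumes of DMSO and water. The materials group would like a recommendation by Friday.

I could simply rank the integrals, but the gels will never see that much DMSO. It is there to dissolve the iridium. Lit deazaflavin makes dimethyl sulfone from it and degrades more quickly in the process, so I might reject a catalyst that suits our gels perfectly well.

What I need most is a deazaflavin run in phosphate-buffered saline. I will use 980 µL of buffer plus 10 µL each of the DMSO stocks, 10 mM dye and 1 mM catalyst. Beside it go fresh vials of both catalysts in the old solvent. All get 10 minutes of argon, then 450 nm light for 1, 2, 5 or 15 minutes. After adding a fluorine standard, I will calculate percentage conversion as 100 × (1 − R/R₀), with R the diazirine-to-standard ratio and R₀ its dark value.

I cannot predict the penalty for this dye, since the evidence is narrow. If a run stalls, I will check whether the catalyst's absorption has faded. My recommendation will rest on the buffer data and a grafting test on an aerated gel.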